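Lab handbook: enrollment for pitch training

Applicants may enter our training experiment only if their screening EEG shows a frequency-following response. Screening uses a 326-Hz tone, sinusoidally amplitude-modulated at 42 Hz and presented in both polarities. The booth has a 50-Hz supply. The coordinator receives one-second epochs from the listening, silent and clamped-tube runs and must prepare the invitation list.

1. Set 284, 326 and 368 Hz as targets for all applicants. These are the carrier and its sidebands, all clear of mains harmonics. Requiring a carrier peak could turn away healthy people whose response shows only at a sideband.

2. Take the difference between the polarity averages, which preserves these components, and compute its unpadded spectrum.

3. Calculate target power divided by mean power in 20 flanking bins. Omit hum and response bins so that the denominator represents noise.

4. Accept any ratio over 4.54. This tests each target at 0.05/3, limiting chance admissions.

5. Before sending invitations, apply identical scoring to equal numbers of silent and clamped-tube epochs. These reveal false alarms and stimulus leakage, respectively.

6. Note which frequencies qualified each person, and recheck sideband-only entrants at their next visit, because little is known about that pattern's stability.

7. Decline an applicant only after all three targets fail and you have reviewed recording noise and trial count. A poor recording can hide a normal response.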